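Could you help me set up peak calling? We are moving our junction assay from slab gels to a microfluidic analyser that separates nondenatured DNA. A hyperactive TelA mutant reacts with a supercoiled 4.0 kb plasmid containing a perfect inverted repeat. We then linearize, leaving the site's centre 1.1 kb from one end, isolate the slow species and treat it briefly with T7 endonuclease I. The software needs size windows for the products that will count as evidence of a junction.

Centre your main windows on 1.1 and 2.9 kb. The nuclease converts these TelA junctions largely into separate arms, consistent with cuts in every strand, even during a brief incubation. Changing the instrument does not change those products, and windows based only on two-strand cleavage would miss most of your signal.

1. Add secondary windows for the sum of the arms, 4.0 kb, and each doubled arm, 2.2 and 5.8 kb. Choose a kit that covers this range.
2. Clean up the digests and compare peaks by molarity. The arms should be roughly equimolar, although the shorter gives less fluorescence.
3. Inject an undigested portion of the isolated species, since carryover from normal telomere resolution would land in both main windows.
4. Inject nuclease-treated linear substrate that never met TelA. Count arm peaks as junction evidence only if both controls lack them.
5. If you need pairing orientation, try less nuclease and earlier sampling. Central asymmetry is unreliable, because one such site can yield either two-arm products or mostly single arms.

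The existing evidence is qualitative and from one lab, so establish peak proportions with your own material.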